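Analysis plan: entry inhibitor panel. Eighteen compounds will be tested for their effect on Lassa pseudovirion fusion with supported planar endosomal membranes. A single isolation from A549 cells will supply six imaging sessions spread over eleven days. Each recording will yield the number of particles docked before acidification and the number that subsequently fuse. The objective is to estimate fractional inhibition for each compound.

Endosomes will be held at 4 °C throughout and never frozen. Storage at −80 °C can produce malformed membranes that retain docking but lose fusion, which would mimic inhibition. Refrigerated material should last two weeks, losing roughly a quarter of its fusion permissiveness. Because that estimate rests on limited evidence, it will not serve as a correction factor. Every session must instead show a smooth membrane and vehicle fusion reasonably near the fresh baseline. Inhibition will equal 1 − (treated efficiency / same-day vehicle efficiency), with efficiency defined as fused divided by docked particles.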